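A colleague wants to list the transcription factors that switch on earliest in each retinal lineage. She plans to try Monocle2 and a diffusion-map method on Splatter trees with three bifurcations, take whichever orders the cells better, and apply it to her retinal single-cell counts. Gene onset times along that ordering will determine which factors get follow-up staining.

Her gene list will inherit any ordering errors, and this test is too narrow to choose the software. Splatter branches often land near earlier segments once embedded. Monocle2's pseudotime degrades with more of these short-circuits, while diffusion maps withstand them. Their origin, in weak divergence or in noise or embedding, is unresolved, and retina may behave differently. Rankings can flip on PROSSTT, so she should use both simulators with matched branch sampling, scoring one to four bifurcations individually. She should derive onset times with a method that leads on both near her expected complexity.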